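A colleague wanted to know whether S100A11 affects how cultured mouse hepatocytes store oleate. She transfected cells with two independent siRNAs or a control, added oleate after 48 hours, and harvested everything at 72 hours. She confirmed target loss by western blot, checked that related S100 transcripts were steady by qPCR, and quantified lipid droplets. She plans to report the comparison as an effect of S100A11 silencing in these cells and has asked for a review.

Her validation is appropriate. Hidden loss of S100A10 protein is a concern when S100A11 stays suppressed for weeks or months in mouse liver, where it can confuse fat, fibrosis and tumor readouts. Her experiment ended after three days in culture, conditions that leave S100A10 protein intact. She should compare droplets with the control, confirm that both siRNAs agree, and report as planned, with no extra knockdown group. Animal findings are limited and vary between labs, so any later long-term mouse project should check S100A10 protein in its own livers.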